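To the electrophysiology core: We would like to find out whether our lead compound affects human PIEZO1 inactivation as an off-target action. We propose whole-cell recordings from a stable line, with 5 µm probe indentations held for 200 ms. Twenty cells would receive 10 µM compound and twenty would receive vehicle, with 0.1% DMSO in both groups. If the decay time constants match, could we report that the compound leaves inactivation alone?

Thank you for the request. Solvent effects are the obvious objection, but equal DMSO in both groups takes care of that.

Our hesitation is that the design controls position, while the thing being studied senses force. A yielding material pushes back less and less when held in one shape. If that loss of drive can end a response by itself, disabling the response's own shut-off may make little visible difference.

In your experiment the cell relaxes beneath the probe, and PIEZO1 probably deactivates as it does so. Your compound could substantially weaken inactivation while the current still fell at nearly the control rate. You would clear it wrongly, and extra cells would not remove the bias.

Matching time constants would therefore support only the statement that poke-evoked decay was not detectably changed. Laboratories have had mixed results on this masking, so we should test for it with your compound.

We suggest making cell-attached pressure clamp the main assay, with compound or vehicle in both bath and pipette. We would hold patches at −60 mV in high-potassium bath and apply 500 ms steps in 5 mmHg increments to about −80 mmHg. At three near-saturating pressures we would divide peak by final current, expecting roughly 5 for controls. Since patches adapt as well, we would also measure how much of a −60 mmHg response survives 500 ms at −20 mmHg. If both results match vehicle, you can report no detectable effect on stretch-evoked inactivation at 10 µM.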